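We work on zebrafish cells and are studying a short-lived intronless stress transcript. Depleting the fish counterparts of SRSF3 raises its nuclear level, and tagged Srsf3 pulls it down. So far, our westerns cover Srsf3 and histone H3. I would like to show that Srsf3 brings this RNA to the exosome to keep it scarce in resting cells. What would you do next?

I would first find out whether your depleted cells still have their decay machinery. In human HeLa cells, removing SRSF3 also lowers the NEXT adaptor proteins RBM7, ZCCHC8 and MTR4, which could stabilize a transcript regardless of SRSF3 binding. That evidence comes from HeLa westerns and the mechanism is unsettled, so test it in fish before assuming it.

Extend your control and knockdown blots to the three fish orthologs and a core exosome subunit. Validate the antibodies in zebrafish and include diluted control lysate, because weak cross-reactivity can make partial loss look total. Targeted mass spectrometry is an alternative, whereas mRNA measurements can miss protein loss.

Next, choose a promoter upstream transcript that responds to NEXT depletion in your cells. Measure it beside your stress transcript in nuclear RNA, including Rrp40 knockdown as a positive control.

If the proteins and control substrate hold steady, this indirect route is unlikely. Otherwise, report that Srsf3 may act directly or through NEXT abundance, and test binding-site mutants in undepleted cells, measuring decay in both compartments.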